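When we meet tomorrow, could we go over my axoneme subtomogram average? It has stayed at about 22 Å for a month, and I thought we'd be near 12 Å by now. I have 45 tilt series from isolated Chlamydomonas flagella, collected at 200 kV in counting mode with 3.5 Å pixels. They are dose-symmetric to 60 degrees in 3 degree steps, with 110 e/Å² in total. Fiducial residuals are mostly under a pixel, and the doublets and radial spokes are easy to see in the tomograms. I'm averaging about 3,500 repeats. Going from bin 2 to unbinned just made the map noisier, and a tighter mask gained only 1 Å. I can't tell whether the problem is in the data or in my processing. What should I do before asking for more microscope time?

Yes, let's go over it. My best bet is processing, particularly CTF correction and local tilt alignment, with particle number a further limit. Your collection scheme is sound. Bin 2 supports 14 Å, so unbinning wouldn't help yet, and you can stay there until about 16 Å.

I'd check these in order:

1. Inspect the CTF fits. At 200 kV and 2 µm defocus, the first zero falls at about 22 Å, suspiciously near your plateau. You need defocus estimates per tilt, correction for particle height, the right defocus handedness and dose weighting.

2. Refine the tilt series against the particles in RELION or Warp and M. Small fiducial residuals show that the beads fit, but the axoneme can deform differently. As a quick test, reconstruct from only the first 40 to 50 e/Å², keeping the poses fixed. Improvement implicates the later, higher tilts.

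3. Check the register. If these are 96 nm repeats, some may be offset by multiples of 8 or 24 nm, giving decent tubulin but ghost spokes. Plot the positions back into the tomograms, correct outliers and remove duplicates.

4. Refine smaller regions separately. Tightening a mask around a flexible assembly does little, so recentre and realign on the doublet wall or dynein arms. Extracting outer arms every 24 nm could give up to 14,000 particles from 96 nm repeats. Keep each axoneme within one half set so overlaps don't inflate the FSC.

To judge whether you need more data, refine a quarter, half and all of the particles. Steady improvement supports asking for time and lets us estimate how much. A plateau points to alignment, heterogeneity or thick ice, so try the thinnest 15 tomograms alone. If they match the full set, you need thinner samples.

For tomorrow, bring the FSC curves, defocus and thickness estimates, and angular distribution. Reaching 12 to 15 Å on the doublet wall is plausible, but the whole repeat probably needs considerably more particles.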